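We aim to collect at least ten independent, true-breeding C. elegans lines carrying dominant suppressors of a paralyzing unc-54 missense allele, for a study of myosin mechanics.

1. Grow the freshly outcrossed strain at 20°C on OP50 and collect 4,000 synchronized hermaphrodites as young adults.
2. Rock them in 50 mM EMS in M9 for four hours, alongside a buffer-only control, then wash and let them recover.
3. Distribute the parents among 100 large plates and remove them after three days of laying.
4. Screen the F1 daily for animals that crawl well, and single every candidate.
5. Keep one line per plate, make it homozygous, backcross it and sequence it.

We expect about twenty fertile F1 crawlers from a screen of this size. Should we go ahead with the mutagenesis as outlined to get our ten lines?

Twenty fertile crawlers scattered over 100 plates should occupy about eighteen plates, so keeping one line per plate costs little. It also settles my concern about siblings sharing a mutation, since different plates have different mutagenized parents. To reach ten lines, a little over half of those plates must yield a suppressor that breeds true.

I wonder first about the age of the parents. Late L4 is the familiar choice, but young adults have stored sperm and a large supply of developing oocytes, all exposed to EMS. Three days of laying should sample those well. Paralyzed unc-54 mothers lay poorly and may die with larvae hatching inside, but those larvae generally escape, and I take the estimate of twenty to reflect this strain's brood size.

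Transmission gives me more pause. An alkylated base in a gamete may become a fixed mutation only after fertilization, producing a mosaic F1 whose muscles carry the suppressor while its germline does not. How often would that happen with these parents? An ethylated guanine need not mispair the first time it is copied, so fixation can take several divisions. The sperm and oocytes of a young adult have no rounds of replication left before fertilization, which pushes that whole delay into the embryo. There the germline separates from the muscle lineages within four divisions. A mutation fixed in a muscle precursor could therefore give a convincing crawler that transmits nothing. We need more than half of the positive plates to breed true, so this risk could sink the screen.

Late L4 would help only partly, since many of the relevant germ cells are already entering meiosis. In a young larva they still have many divisions ahead, allowing mutations to become fixed before gametes form. That may produce siblings with the same mutation, but keeping one line per plate already handles them.

I would not treat young adults. Mutagenize synchronized L2 larvae, let them mature and produce their broods, and count a line only after seeing crawlers in its F2.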